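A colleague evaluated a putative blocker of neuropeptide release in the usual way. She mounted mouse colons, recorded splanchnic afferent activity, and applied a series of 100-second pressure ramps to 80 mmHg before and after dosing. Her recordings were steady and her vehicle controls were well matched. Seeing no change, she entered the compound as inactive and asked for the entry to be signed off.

Colonic afferent firing shows a substance P component, about a third of the total, during long, intense distension, but none is detectable during brief ramps. Her entry is therefore premature. She should pretreat fresh preparations with compound or vehicle and fill them once to 120 mmHg at 1 mL/h, aiming for 10 minutes. Firing above rest should be scaled to the peak increase in the second of two pretreatment 40 mmHg ramps. Because support for this design is slim, she should accept inactivity only if an NK1 antagonist works in parallel.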